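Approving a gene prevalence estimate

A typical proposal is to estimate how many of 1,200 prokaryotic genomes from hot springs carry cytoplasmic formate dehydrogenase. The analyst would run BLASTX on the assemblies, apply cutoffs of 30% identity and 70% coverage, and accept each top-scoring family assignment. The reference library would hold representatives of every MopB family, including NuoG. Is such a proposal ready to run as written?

It needs a ligand check, because apparent NuoG subunits can enter the enzyme count even with NuoG in the library. Little evidence exists on how often, or on how much these steps improve accuracy.

1. Run the search and translate the retained hits yourself. Deposited annotations may end a protein at its selenocysteine codon.
2. Align all hits with references, including top scorers. Overall resemblance does not prove that the metal ligand is present.
3. Set aside sequences that are incomplete between the N-terminal iron-sulfur cluster and the ligand. They cannot be judged reliably.
4. Count cysteine or selenocysteine in the ligand column, since formate dehydrogenase uses either. Include in-frame UGA as candidate selenocysteine. Other families have their own rules, such as aspartate for NarG.
5. If almost everything passes, discard the rest and report. Otherwise, read the gene neighborhoods of a few dozen failures, which help distinguish wrong labels from misread enzymes.
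6. Recheck the translation and alignment of failures beside formate dehydrogenase partners or selenocysteine machinery, as these may be genuine.
7. Exclude failures beside nuo genes, which point to complex I. Try broader references first, and recount before releasing the estimate.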